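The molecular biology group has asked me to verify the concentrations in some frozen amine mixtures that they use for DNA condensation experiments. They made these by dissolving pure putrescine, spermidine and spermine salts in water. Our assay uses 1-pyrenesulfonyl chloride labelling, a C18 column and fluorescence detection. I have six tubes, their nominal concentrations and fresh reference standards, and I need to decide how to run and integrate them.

I should integrate one peak per amine and use ordinary external calibration. The occasion for summing several peaks with this label is a sample containing histamine. Its fully labelled form can appear at three widely separated retention times with the same mass, possibly because of imidazole tautomerism, and the last peak can merge with cadaverine. These tubes were made from three pure linear polyamines. None has an imidazole ring, and each gives a single fully labelled product, so the routine procedure fits.

1. I will thaw and mix the tubes, then dilute duplicate portions into the working range. Alongside them I will prepare a reagent blank and at least five standard levels that bracket the nominal concentrations.

2. I will label everything at about pH 9.6 and 60 °C for 15 minutes, using a few hundredfold excess of reagent, and quench with proline. The pH deserves the most care, because the signal drops at 10 and above.

3. I will run the usual acetonitrile/water gradient, exciting at 350 nm and detecting near 486 nm. All three products carry several pyrenes and give excimer emission there. An injection of each reference amine will establish its retention time.

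4. I will integrate each amine's peak with the same baseline rules throughout and fit a separate line of area against concentration for each compound. The concentration in a tube is (area − intercept)/slope, multiplied by its dilution factor. Standards in water are appropriate because the samples are also in water.

5. I will include an independently prepared check solution to confirm accuracy, and repeat a middle standard at the end to check for drift.

The group will receive the mean concentration of each amine, the agreement between duplicates and the percentage of the nominal value.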